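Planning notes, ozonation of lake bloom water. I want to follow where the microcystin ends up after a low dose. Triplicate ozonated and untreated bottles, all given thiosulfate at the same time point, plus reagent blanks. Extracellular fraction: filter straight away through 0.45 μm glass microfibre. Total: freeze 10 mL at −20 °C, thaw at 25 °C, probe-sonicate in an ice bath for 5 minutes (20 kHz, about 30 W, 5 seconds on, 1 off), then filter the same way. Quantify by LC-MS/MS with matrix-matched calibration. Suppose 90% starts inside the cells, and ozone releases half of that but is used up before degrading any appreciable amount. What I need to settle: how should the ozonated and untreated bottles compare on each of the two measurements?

Let's ask what reaches the instrument. LC-MS/MS sees intact microcystin in the filtrate, so immediate filtration gives us what was already dissolved, and freezing plus sonication adds what was in the cells. If we call the starting total 100, we have 10 outside and 90 inside, and ozone moves 45 across.

Could our extraction destroy or remove toxin? Microcystins are robust cyclic peptides that tolerate freezing and warming. A few minutes of cooled sonication at 20 kHz makes few radicals, and lake organic matter competes for them. Glass fibre binds little, and debris should retain only a modest share. We might lose a few percent to roughly a tenth, but both sets of bottles get the same handling, so this would hardly affect the comparison. A spike carried through the procedure would check it, which matrix-matched calibration alone does not.

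Could incomplete lysis create a difference? Untreated bottles have more toxin left to extract. If we recovered only 80% of the cell-bound pool, totals would read 82 untreated and 91 ozonated. Freezing followed by about 30 W in only 10 mL is vigorous treatment, though, so we expect a smaller gap. Any slight excess after ozone would point to easier extraction. And if ozone released nothing, the immediate filtrates would match, since both get the same thiosulfate and filtration. Leakage on the filter would have to be enormous and selective to imitate the release we expect.

So extracellular microcystin should rise from about 10% of the total in untreated bottles to about 55% in ozonated ones, a 5.5-fold increase, while total microcystin should be essentially the same in both. By difference, the cell-bound share falls from 90% to 45%. This dose moves toxin into the water without removing it.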